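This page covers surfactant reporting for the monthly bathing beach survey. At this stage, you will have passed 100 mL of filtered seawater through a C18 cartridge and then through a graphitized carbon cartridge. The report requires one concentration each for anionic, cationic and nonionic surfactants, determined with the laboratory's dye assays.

1. Elute, dry and redissolve each cartridge's extract in its own vial. Never pool them, because the cartridges partly separate interfering classes: anionics hide cationics, and cationics make nonionics read high.
2. Perform all three assays on both extracts, against their respective cartridge blanks, because a class can appear in either.
3. Report each class as (C₁V₁ + C₂V₂)/V_sample, where C is extract concentration and V₁ and V₂ are redissolved volumes. Adding after measurement counts both portions without remixing them.
4. Check cationic nondetects by spiking replicate extracts, since some masking can remain.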